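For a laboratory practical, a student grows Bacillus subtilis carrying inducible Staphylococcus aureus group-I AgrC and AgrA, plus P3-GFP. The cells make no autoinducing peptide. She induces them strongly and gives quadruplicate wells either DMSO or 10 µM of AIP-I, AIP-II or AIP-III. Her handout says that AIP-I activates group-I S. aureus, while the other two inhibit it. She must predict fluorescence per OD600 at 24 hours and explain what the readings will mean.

Question 1. What order should she predict?

AIP-I should be highest, followed by AIP-III, DMSO and AIP-II. Although it inhibits natively, AIP-III alone gives roughly 70% of AIP-I's rise above vehicle in this host.

Question 2. How large will AIP-I's effect be?

It may be only twofold, because basal AgrA activity already makes the cells bright.

Question 3. Would bright AIP-III wells contradict the handout?

They would not, since neither direction nor size reliably transfers between hosts. She should test AIP-III against AIP-I and confirm its effect in an S. aureus reporter.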